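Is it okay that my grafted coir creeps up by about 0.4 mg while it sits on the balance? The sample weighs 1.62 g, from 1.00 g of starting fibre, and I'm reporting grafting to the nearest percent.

Yes, that's fine. Your grafting is 62%, and 0.4 mg shifts it by only 0.04 percentage points, far below the precision you're reporting. The creep is almost certainly dry coir picking up moisture from the air. Cool samples in a desiccator, weigh them promptly as you would the starting fibre, and report 62%.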